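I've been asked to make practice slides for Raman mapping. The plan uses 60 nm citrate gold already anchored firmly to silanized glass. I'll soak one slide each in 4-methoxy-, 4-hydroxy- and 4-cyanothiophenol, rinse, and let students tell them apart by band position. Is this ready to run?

These reporters were picked purely for their spectra, and they will displace a charged surface layer. In a suspension, losing charge lets particles collide and stick. For citrate gold, the risk follows the Hammett constant rather than hydrophilicity, so the polar donors methoxy and hydroxy would ruin their batches, while electron-withdrawing cyano would keep its negative charge. If I were making dispersed tags, I'd shortlist by strongly positive σp and look at bands second.

But aggregation requires particles that can move towards one another, and mine are fixed to glass before they meet any thiol. There is no dispersion to lose, so distinguishable bands are a sufficient basis for choosing. I'll keep all three reporters and prepare the slides as written.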